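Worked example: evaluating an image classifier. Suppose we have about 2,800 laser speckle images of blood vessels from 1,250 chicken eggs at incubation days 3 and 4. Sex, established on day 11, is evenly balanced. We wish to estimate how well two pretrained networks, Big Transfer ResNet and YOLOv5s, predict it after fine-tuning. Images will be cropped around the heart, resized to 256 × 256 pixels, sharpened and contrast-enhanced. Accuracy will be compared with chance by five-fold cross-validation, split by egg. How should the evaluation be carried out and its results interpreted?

I'll follow a possible sex difference from egg to score. Speckle imaging captures moving blood, cropping discards peripheral vessels, resizing removes the finest branches, and contrast enhancement may obscure absolute flow differences. These losses could hide a subtle cue, but they cannot manufacture accuracy when applied identically to both sexes.

Could the networks, training or split then miss what survives? Two pretrained architectures, with roughly 1,000 training eggs per fold, should find a strong visible difference, provided training converges. Every egg is tested once, so an unlucky split is unlikely to conceal one. A faint signal could escape, but that only limits how broadly I word a negative result.

I would proceed with sex-stratified folds, keeping each egg's images together and choosing settings and stopping points within the training eggs. I would average held-out predictions into one per egg and report accuracy, its confidence interval and AUC for both networks. With 1,250 eggs, chance is roughly 50 ± 3%, so I would check marginal results by permuting labels between eggs and retraining, allowing for testing two models. Accuracy clearly above that range indicates predictive information, though sorting needs far more. Accuracy within it means these pipelines found no useful signal, without proving that none exists.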